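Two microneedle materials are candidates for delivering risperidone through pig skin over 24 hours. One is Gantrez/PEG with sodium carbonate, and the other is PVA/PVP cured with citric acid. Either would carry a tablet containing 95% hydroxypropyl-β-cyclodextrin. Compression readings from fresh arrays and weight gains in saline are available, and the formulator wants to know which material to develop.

Compression readings describe dry polymer, and weight gains describe polymer in saline. During wear, however, absorbed fluid dissolves the tablet, bathing the needles in concentrated cyclodextrin. Neither measurement reproduces this, so selection requires testing gel and tablet together in skin for 24 hours. Gantrez/PEG can then shed tips, whereas PVA/PVP apparently holds. Substituting glucose preserves swelling and peeling but seems harmless, making it the control. Because the evidence is narrow and the mechanism unproven, inspect arrays and unwiped skin microscopically. Reject pairings that leave tips, then rank the remainder by delivery.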